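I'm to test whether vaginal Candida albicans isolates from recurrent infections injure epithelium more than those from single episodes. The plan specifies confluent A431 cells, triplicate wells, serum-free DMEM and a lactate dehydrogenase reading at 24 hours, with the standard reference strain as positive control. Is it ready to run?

These strains have different histories, yet all get one medium, picked for the host cells. A shared condition shortchanges whichever candidates it suits least. Newborn mouse pituitary cells, for instance, far outdo adult cells at forming organoids, but medium devised for adults hides their advantage.

My fungi need hyphae to do damage. Most vaginal isolates filament poorly in serum-free DMEM, while the reference manages well. Both groups could therefore sit at background beside a working control, and I'd report no difference whether or not one exists.

So I'll change to serum-free, phenol red-free RPMI-1640. After starving the monolayers overnight in RPMI, I'll add one yeast per 100 epithelial cells for 24 hours. First I'll pilot a few isolates, looking for hyphae, healthy uninfected wells and damage reproducibly above background.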